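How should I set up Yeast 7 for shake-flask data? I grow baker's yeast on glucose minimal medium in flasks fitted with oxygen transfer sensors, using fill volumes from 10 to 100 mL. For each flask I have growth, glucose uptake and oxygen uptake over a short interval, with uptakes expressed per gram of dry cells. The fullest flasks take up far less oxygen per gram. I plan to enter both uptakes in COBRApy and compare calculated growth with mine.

Best answer: Your fullest flasks will have high glucose-to-oxygen uptake ratios. There, even with both uptakes fixed, Yeast 7 inflates growth through a loop involving a mitochondrial aspartate transport reaction that lacks known support. For every flask, set `model.reactions.get_by_id("r_1117").bounds = (0, 0)` before maximizing growth. Compare this with the unblocked result, expecting sound predictions to barely move. If the high-ratio flasks still come out too fast, hold growth at its optimum, minimize total absolute flux and trace the surviving loops. Do that before adjusting ATP maintenance, which cannot fix a faulty network.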